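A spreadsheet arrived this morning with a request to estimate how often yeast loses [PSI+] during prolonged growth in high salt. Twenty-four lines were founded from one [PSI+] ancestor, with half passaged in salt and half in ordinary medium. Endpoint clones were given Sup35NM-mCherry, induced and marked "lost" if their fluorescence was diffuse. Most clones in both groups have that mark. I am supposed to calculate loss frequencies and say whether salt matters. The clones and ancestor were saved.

A clone that still carries [PSI+] usually looks diffuse with Sup35NM-mCherry. The "lost" column therefore mixes real losses with missed prions, which could greatly inflate both frequencies and conceal an effect of salt. Soluble, fluorescent cleavage products are the probable culprit, though that has not been proved. No calculation on this sheet can separate the two kinds of clone, so the scoring has to be redone.

1. I will relabel every diffuse entry as undetermined and retest the saved clones with Sup35NM-GFP.
2. Each batch will include the ancestor and a [psi-][pin-] strain carrying that construct. All will receive 50 µM copper sulfate for the minimum time needed to show clear ancestral foci. A batch in which the ancestor looks diffuse contributes no losses and must be repeated.
3. I will classify clones by comparing their frequency of cells with foci to those two standards. Rings and rods will be recorded separately, because a clone that lost [PSI+] but kept [PIN+] can form them during induction.
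4. I will check the assignments by semi-denaturing agarose electrophoresis. A true loss should lack SDS-resistant Sup35.
5. For each line, I will calculate endpoint loss frequency as confirmed [psi-] clones divided by all clones with a resolved status, and report unresolved clones too. The salt comparison will use lines as replicates.

Should anyone want the original reporter examined, I can make non-denaturing glass-bead lysates of both standards expressing each fusion. I would add SDS buffer at room temperature to preserve fluorescence, run SDS-PAGE and scan the gel with its wells attached. Aggregates stay at the top, so little signal there and prominent fragments in the ancestor's mCherry lane, relative to GFP, would support cleavage. That check is optional, whereas the loss estimate has to wait for the new scores.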